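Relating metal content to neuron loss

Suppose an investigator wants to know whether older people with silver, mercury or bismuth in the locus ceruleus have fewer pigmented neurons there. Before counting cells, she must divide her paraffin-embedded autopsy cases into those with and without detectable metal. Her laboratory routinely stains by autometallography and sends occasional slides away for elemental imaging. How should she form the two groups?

Grouping by stain alone puts many carriers in the comparison group. Laser ablation ICP-MS reveals one of these metals, usually silver, in about half or more of cases whose locus ceruleus does not stain. Conversely, some stained cases yield maps showing none of them. Even agreement leaves the grains unidentified, so a subgroup with "silver grains" needs a control showing that silver removal abolishes the staining.

She should stain and map every case, using the same side of neighbouring sections, and reserve the group without detectable metal for cases negative by both methods.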